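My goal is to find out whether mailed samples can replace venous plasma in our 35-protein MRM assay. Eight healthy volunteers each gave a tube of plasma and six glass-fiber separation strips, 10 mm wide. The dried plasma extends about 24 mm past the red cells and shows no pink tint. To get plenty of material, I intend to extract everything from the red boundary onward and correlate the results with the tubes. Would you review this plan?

Move your cut 5 mm away from the boundary, make another at 20 mm, and digest everything between them. Even without hemolysis, the band you leave behind can release nearly twice the protein per area, and including it could raise your estimates by around a fifth.

That window has not been widely tested, so begin by dividing three strips apiece from two volunteers into 5 mm segments. Uncorrected yield per area should drop steeply and then taper. Adjust the cuts if it settles elsewhere.

The standard piece will measure 1.5 cm². Multiply that by a µL/cm² factor established from your tubes to obtain its plasma volume.

Next, plot each protein's relative departure from its replicate average. When a whole strip is displaced, apply response × (average total protein across replicates / total protein of that strip). Archive the uncorrected data for comparing people.

Judge agreement protein by protein, since a near-perfect correlation can coexist with large biases. Look for coefficients of variation under 20% and review strip-to-tube ratios across volunteers. Carbonic anhydrase 1 and peroxiredoxin-2 may read high.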